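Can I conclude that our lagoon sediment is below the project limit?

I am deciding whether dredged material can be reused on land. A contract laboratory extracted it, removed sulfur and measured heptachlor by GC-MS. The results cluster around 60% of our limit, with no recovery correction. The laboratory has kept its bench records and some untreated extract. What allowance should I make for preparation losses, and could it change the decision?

First find out exactly what removed the sulfur, including the particle size if it was copper. It is tempting to see copper in the records, recall the warning in EPA Method 3660B, and assume that half the heptachlor or more vanished. That would push your estimate over the limit, but the warning is about fine powder.

Look for 10–40 mesh granules, activated with concentrated hydrochloric acid, washed three times apiece with water, methanol and dichloromethane, and left refrigerated in the extract no longer than overnight. For that procedure, provisionally allow 85–90% recovery. Repeating the work with tetrabutylammonium sulfite would not be gentler overall.

Divide the measured level by fractional recovery. Here, 60% / 0.85 is about 70% of the limit, so cleanup loss alone would not reverse your decision.

That allowance rests on limited evidence from clean solvent and excludes extraction losses. Before signing off, request triplicate spikes of the retained extract near your concentration. Have the laboratory compare treated with untreated portions, subtracting native heptachlor and adding internal standard after cleanup, and use that recovery.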